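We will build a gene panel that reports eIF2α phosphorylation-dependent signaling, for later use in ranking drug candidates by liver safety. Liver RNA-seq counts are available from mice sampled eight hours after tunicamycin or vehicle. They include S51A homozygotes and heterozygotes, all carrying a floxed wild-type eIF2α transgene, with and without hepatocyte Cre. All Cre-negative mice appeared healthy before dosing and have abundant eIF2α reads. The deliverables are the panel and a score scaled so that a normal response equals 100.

Only Cre-negative heterozygotes will define a score of 100. Genes will be selected by contrasting their tunicamycin response with that of Cre-positive homozygotes. Cre-negative homozygotes will be scored separately as potentially impaired, because abundant reads can conceal a supply of wild-type protein too small for acute stress. Pooling the healthy groups could drop true targets and make a weak response score as normal, distorting every later drug ranking. Some transgenes may rescue completely, but pooling will require evidence of matching signaling, injury and survival under this challenge, including times beyond eight hours.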